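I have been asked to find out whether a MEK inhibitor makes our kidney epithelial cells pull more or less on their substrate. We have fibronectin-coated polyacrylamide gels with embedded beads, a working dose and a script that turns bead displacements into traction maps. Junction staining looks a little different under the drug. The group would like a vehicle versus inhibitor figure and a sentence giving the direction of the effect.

That sentence may depend on how full the gel is. Control traction can fall nearly threefold between about 80% coverage and closure. If inhibited cells sit at a steady level in between, I would call them weaker before closure and stronger afterwards, with perfectly matched groups both times.

So I need four conditions: vehicle and drug, each at 80% and fully closed. I'll pilot seeding so that all are ready after equal culture time and exposure, then run them together on two or three gels each, in at least three independent experiments. Nearly closed fields stay out of the closed group.

For every field I'll log coverage, cell density and T = sqrt(mean(tx² + ty²)), using the traction components under cells and fixed reconstruction settings. After averaging by gel, then experiment, I'll calculate E = ln(T_drug / T_vehicle) at each coverage and put a confidence interval on E_closed − E_80 across experiments.

Plotting absolute traction against coverage will show which group moves. Evidence for this reversal is narrow, so I must test it in our cells.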